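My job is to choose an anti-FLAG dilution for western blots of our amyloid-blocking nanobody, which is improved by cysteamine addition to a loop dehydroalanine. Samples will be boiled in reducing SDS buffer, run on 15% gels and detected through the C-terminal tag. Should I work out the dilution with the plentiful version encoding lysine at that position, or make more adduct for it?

This would let an encoded protein deputize for a chemically made one, and different routes can leave different shapes behind. Dehydroalanine chemistry scrambles the alpha carbon and might disturb the loop, possibly explaining why lysine can lack an adduct's extra potency.

For that to mislead me, though, my readout would have to depend on the loop. I'll be unfolding the protein and detecting an identical tag elsewhere on a chain of nearly identical mass. The lysine version could be a much poorer inhibitor and still point to the same dilution.

I'll use the lysine stock, load equal amounts, try a few dilutions and keep the one that gives a clean, unsaturated band.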